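Few identity genes belong to just one cell type, and a narrow validation can miss their other owners.

In mice, a Rorc reporter used to count innate lymphoid cells also labels T cells. Those with little surface receptor escape exclusion and swell the count, unless they are identified independently with CD5.

In rat fat cells being reprogrammed to make myelin, the factor Sox10 alone induces the marker O4 without full conversion. Scoring O4 overrates the recipe, so a better marker and cell shape are needed. Both assays credit the desired cells with outsiders.

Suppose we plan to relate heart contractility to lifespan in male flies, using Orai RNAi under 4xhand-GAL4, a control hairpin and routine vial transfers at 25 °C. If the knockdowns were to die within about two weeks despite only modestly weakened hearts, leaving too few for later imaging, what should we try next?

Everything this one driver does is being called cardiac. An effect too large for its supposed source suggests that another population is contributing. Like the reporter and O4, hand has a second owner, the wing hearts that irrigate the wings. Knockdown damages the wings, probably through these pumps, and may leave flies trapped. The lifespan deficit rises about 2.5-fold, making a modest heart defect seem rapidly lethal.

Stricter scoring will not help here, because retaining only normal-winged flies could favour weak knockdown. Instead, start fresh cohorts and remove both wings from all knockdown and control flies on eclosion day, sparing the legs and halteres. Expect a remaining deficit of roughly twelve days. Cross-check survival and contractility with tinC-GAL4, which leaves the wings unharmed.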